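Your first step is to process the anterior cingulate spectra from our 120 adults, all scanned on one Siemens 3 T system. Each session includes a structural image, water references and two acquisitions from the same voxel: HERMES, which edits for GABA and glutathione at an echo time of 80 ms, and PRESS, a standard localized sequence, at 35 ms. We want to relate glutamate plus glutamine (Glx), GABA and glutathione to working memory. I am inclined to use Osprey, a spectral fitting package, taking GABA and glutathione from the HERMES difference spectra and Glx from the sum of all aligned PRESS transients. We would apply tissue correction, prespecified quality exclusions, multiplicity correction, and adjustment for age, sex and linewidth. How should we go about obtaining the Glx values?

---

Glutamate and glutamine have strongly coupled resonances that dephase and decay as echo time lengthens, so PRESS at 35 ms retains more of their signal than HERMES at 80 ms. It also has no editing pulses to perturb them. The two overlap considerably at 3 T, but fitting errors tend to trade one against the other, and reporting their sum largely cancels that uncertainty.

Other signals could contribute to what we call Glx. Macromolecules, GABA and glutathione all have resonances between about 2.1 and 2.6 ppm. Osprey models these alongside the baseline, and the two metabolites are several times less concentrated than Glx, so modest errors in fitting them should shift it little. Because our GABA and glutathione values come from a separate acquisition, they also will not share fitting noise with Glx, which could otherwise create artificial correlations.

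Motion or frequency drift could broaden the summed spectrum and bias the fit, and people who move more might also score worse on working memory. However, aligning transients before summing corrects frequency and phase drift, the quality exclusions remove badly affected data, and linewidth adjustment addresses much of what remains. Similarly, older participants might have both more cerebrospinal fluid in the voxel and poorer memory, producing an apparent association with Glx. Tissue correction from the structural image and adjustment for age already cover that route, and using one scanner avoids differences between sites.

None of these concerns warrants a change, and I am confident we can go ahead as planned. We should combine, align and average the PRESS transients in Osprey, fit them with a basis set matched to the Siemens 35 ms sequence, and take glutamate plus glutamine as Glx. Scaled to the matching water reference and corrected for tissue, the values that pass our quality criteria can go straight into the working memory models.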